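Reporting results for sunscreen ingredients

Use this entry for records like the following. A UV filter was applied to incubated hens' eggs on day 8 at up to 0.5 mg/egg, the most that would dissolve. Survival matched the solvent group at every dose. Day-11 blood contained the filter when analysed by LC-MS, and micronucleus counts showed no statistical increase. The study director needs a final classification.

1. Identify what limited the dose. A day-9 retest is needed when strong toxicity below 1 mg/egg accompanies unchanged counts. Here solubility set the limit and survival was normal, so hardier embryos would permit no higher dose.
2. Attach the blood analysis. A substance causing neither toxicity nor micronuclei needs analytical proof of exposure, which the LC-MS result supplies.
3. Confirm that both controls meet their historical limits, since only a valid run supports a conclusion.
4. Report the filter as negative on the standard day-8 schedule.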